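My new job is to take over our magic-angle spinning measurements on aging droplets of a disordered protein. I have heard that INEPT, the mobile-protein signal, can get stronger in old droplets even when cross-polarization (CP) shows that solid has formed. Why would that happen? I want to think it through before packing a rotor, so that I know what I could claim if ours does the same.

The cause isn't settled. The effect itself occurs in a FUS fragment comprising the low-complexity domain and first arginine-glycine-rich region, both in agarose and, less strongly, in bulk. Labs don't all get the same result, so I have to look for it in our sample.

Perhaps the protein that stays liquid tumbles faster. Or slow proteolysis might release small, mobile pieces. Those could give the same spectra, so I can't build my analysis on either. What I can do is stop assuming that INEPT must fall as CP rises, since that could misstate how far aging has gone. Each gets its own curve.

I'll freeze an aliquot first. Then I'll record both signals repeatedly from just after packing until 48 hours, and again at 37 and 73 days. I'll measure at 278 K and 17 kHz, leaving the rotor at room temperature in between. Settings will stay fixed, and each visit will include an intensity reference and a weighing for water loss. I need integrals, or narrowing could pass for growth.

Solid can show up within hours, so I won't pin CP to zero. Nor will I extrapolate the first slopes or call uncalibrated intensities amounts. I'll allow CP about 10% between sessions and work out the INEPT error from repeats.

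The fresh, two-day and five-week spectra decide the next move. Without an INEPT increase beyond error, I simply fit what is there. With one, I finish the series, empty the rotor and run its contents alongside my aliquot on a gel that resolves peptides. Supernatant from a spare tube won't do, since it could stay intact while protein in the rotor is cut.

If I find new fragments, I'll suspect degradation and start again with protease inhibitors and sterile technique. If the protein is whole and the weight has held, I'll name no cause and report that INEPT rises as our sample ages.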